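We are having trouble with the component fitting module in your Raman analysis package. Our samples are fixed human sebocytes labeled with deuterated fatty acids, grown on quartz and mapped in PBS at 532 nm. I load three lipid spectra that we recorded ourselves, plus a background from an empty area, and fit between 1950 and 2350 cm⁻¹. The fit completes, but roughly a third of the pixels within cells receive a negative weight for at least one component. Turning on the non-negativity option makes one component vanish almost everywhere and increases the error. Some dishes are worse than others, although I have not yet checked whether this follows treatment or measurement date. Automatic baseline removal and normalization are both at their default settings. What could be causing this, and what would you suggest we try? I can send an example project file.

Most likely your three references are too similar over this window. The fit then trades a positive weight on one against a negative weight on another, and the constraint simply drops one. Overlay the normalized references and fit each using the other two. If the residual is comparable to your cell noise, they cannot be separated, so merge the closest pair or use two components.

The next candidate is background mismatch. Water has a broad band near 2130 cm⁻¹, and cells displace PBS, so its contribution varies. Automatic baseline removal can distort that band, while normalization can magnify noise in weak pixels. Turn both off, treat references and maps identically, and fit with a background from the same dish plus a linear baseline. Mask pixels with little C–D signal. A negative weight on the background alone can be harmless if background has already been subtracted.

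Then sort the dishes by date and treatment, and inspect residuals from averaged bright droplets. Derivative-shaped residuals that follow date suggest a calibration shift, which you can correct against silicon. Width differences that follow treatment suggest references in the wrong physical state, such as solid fatty acid for liquid droplets. If the droplet band is broader, record those references again, diluted in triolein. If you feed palmitate-d31, droplets can instead be ordered, with a narrower band at lower wavenumber that palmitate-d31/oleic acid mixtures can miss. In that case, try dried mixtures of the phospholipids DPPC-d62 and DOPC, starting from pure DPPC-d62, and check by overlay that they match your sebocytes.

If it persists, please send the project with raw references and one good and one bad map.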